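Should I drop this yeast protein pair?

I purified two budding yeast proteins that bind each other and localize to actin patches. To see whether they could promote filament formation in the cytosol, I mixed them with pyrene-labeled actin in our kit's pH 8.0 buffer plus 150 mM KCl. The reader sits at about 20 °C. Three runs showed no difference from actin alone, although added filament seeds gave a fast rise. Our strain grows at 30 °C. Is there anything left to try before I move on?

Keep them for now. You gave the proteins cell-like salt at a temperature and pH unlike those in your cultures. Salt screens electrostatic contacts, whereas warmth and lower pH favor actin assembly, so raising salt alone can conceal real activity. The seeds show only that your actin can elongate.

1. Match temperature, pH and salt to the organism together, which matters more than anything else here. For growing yeast, start at 30 °C and about pH 7.0. Use 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT.
2. Adjust the pH at 30 °C. MOPS is a good choice because Tris loses about 0.03 pH units per degree of warming. Prewarm the solutions and check the temperature of the reaction itself.
3. Run 1.5–2.5 µM actin by itself, and reduce it if you cannot resolve the lag.
4. Compare actin alone, actin with each protein, and actin with both, varying one partner over a few micromolar. Calculate stimulation as the maximum slope divided by the actin-only maximum slope under identical conditions.
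5. Repeat at 25 mM KCl, pH 7.8 and 20 °C, where electrostatic binding is less screened. Stimulation there shows that your preparation is active.
6. If neither condition works, check protein quality and possible autoinhibition. An untested pair may also simply lack this activity.
7. If the 30 °C reaction works, increase KCl toward 150 mM, and on toward your best estimate for yeast cytosol, holding temperature and pH steady.
8. Confirm nucleation by counting filaments with TIRF microscopy. Assess capping separately by elongation from about 100 pM spectrin-actin seeds, since it can survive salt that stops nucleation. Repeat with yeast profilin before proposing a cellular role.

This advice rests on active mutants of talin and vinculin, and the separate contributions of temperature and pH are unknown. Your proteins may not recover, but steps 4 and 5 will tell you.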